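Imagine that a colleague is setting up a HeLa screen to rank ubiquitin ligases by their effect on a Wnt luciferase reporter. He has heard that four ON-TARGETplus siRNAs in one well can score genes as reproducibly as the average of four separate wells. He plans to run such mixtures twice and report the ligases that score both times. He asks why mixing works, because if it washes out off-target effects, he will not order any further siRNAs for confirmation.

The reason is not known. Lowering each sequence's concentration might dilute its off-target effects, but a pool may simply average them. His plan therefore cannot treat a pooled hit as on target. Scoring twice does not settle it either, since both runs contain the same sequences. Identical siRNAs tend to repeat reasonably well, while different single siRNAs against the same genes barely correlate. He needs the confirmation order.

The format itself is a sensible way to save three quarters of the wells, though its record is mixed from lab to lab. He should test a plateful of randomly chosen ligases in duplicate, both mixed and separate, and correlate each set of reporter scores with averaged independent siRNAs from a different manufacturer. Bootstrapping the difference over genes will show whether singles clearly win or a meaningful loss from pooling can be excluded. An unclear answer calls for more genes or reference sequences.

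If pools pass, he should keep his duplicate design and report as confirmed only those ligases whose effect returns with new, individually tested sequences.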